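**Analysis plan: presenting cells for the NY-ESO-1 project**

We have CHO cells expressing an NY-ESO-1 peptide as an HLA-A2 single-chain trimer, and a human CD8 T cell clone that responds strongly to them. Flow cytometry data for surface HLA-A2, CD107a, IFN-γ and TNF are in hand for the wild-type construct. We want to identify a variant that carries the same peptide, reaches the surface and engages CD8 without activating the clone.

Activation data reflect both how well the TCR engages each complex and how many complexes are displayed. Because T cells are very sensitive, a partly impaired ligand can look silent when scarce and stimulate when abundant. The familiar hotspot mutation K66A risks this confusion, since it can leave residual recognition and can lower expression despite the peptide tether.

**Candidates.** Our primary candidate will be V152E, numbered from the start of the mature heavy chain, because it can abolish recognition by unrelated TCRs while sparing expression and CD8 function. If resources allow, we will screen other helix substitutions beside it by transient transfection. All will carry the NY-ESO-1 peptide, since a nonstimulatory trimer has no recognition to lose. We will exclude the CD8-binding knockout D227K/T228A, which stimulates again when neighbouring HLA-A2 supplies CD8 binding.

**Acceptance rule.** After about three hours of coculture, we will compare CD107a, IFN-γ and TNF with responses to wild-type and untransfected cells. A candidate passes only if all three reach the untransfected background. A partial reduction counts as failure.

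**Confirmation.** We will repeat the assay with stable clones sorted for high HLA-A2 expression matched to wild type. Any staining with a TCR-like antibody will include an irrelevant-peptide trimer to reveal cross-reactivity at high density.

**CD8 function.** We will put the accepted mutation into a nonstimulatory trimer and coexpress it with a small amount of wild-type agonist. A response above that to the same amount of agonist alone will indicate retained CD8 function.

**Interpretation.** Support for V152E is limited to two specificities in CHO cells, so success with our clone is not assured. We will report loss of activation without claiming loss of binding. Residue 152 borders the groove and may alter peptide conformation. We will not treat the mutant as inert on cells that also display agonist.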